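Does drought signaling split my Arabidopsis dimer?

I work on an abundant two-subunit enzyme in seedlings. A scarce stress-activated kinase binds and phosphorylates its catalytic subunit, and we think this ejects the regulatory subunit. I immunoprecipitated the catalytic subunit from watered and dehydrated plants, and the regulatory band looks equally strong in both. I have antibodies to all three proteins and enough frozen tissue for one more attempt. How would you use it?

Pull down the kinase, using an antibody that recognizes it regardless of activation, and compare the regulatory/catalytic ratio between treatments. Your earlier bait collected enzyme from the entire seedling pool. If the kinase holds 2% and half of those dimers split, the total shifts by just 1%.

Use plenty of extract, include control IgG, and probe for all three proteins. Less regulatory subunit per catalytic subunit, with catalytic subunit per kinase unchanged, indicates altered composition, although preferential binding to lone catalytic subunits could also explain it. Both subunits dropping together means less binding.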